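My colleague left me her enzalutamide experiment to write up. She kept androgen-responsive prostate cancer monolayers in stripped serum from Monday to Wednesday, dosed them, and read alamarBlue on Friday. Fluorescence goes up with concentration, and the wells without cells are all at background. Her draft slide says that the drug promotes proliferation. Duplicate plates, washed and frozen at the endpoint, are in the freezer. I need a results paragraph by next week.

Before I keep the word "proliferation", I need evidence of extra cells. Brighter wells could equally hold the same number of cells, each reducing more resazurin. Enzalutamide can do that after androgen withdrawal, leaving DNA and ATP level or a little lower. Her background wells cannot settle it, because they contain no cells for the drug to alter.

The frozen plates can. I will assay their DNA, subtract the blanks, and scale both DNA and fluorescence to the vehicle in stripped serum. Dividing relative fluorescence by relative DNA gives R for each dose, and 100 × (R − 1) is the percentage overestimate of cell number. I expect roughly unchanged DNA and an R above one.

Since the effect is documented in very few lines, I will repeat the experiment independently with matched DNA, ATP and dye wells, checking linearity and morphology too. If the gap persists, the paragraph will describe increased reducing activity per unit DNA. Her slide stands only if DNA or direct counts rise.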